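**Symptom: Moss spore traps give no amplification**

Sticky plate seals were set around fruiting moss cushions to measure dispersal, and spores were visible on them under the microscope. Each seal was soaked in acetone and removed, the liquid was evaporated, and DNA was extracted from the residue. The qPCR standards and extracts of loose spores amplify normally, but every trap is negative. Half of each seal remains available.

**Likely cause:** Extracting a dried solvent wash can lose all detectable DNA, for reasons that remain unclear. Neither ethanol nor longer soaking is a dependable fix.

**Remedy:** Bead-beat the remaining seal itself. Loosely fold a 3 × 1 cm piece, leaving the adhesive accessible, beat it in a PowerSoil Pro tube with 800 µL of lysis buffer, and purify normally.

**Check first:** Fungal spores treated this way yield about as much DNA as directly pipetted spores, but moss needs validating. Compare equal spore doses with and without film, and confirm that the glue survives without shedding clumps.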